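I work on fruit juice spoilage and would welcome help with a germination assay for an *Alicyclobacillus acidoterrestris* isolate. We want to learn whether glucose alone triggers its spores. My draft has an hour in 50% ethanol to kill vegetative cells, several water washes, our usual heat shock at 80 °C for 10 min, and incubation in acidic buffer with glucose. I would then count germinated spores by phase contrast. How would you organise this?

I would give the spores one activation treatment to begin with. In *Geobacillus* and *Parageobacillus*, ethanol purification is itself an activation, and following it with 100 °C for 30 min essentially abolishes germination in glucose or lactose. Either treatment alone activates those spores. Whether this extends to your genus and milder heat is unsettled, so treat your draft as carrying a risk of a false negative.

1. Make three spore preparations, and reserve some of each with water washes only.
2. Treat the rest with ethanol and wash four times with water.
3. Divide each ethanol-treated stock, and heat only one half.
4. Assay both halves in your usual buffer, with and without glucose. Score 100–150 spores per sample, counting dark and grey ones as germinated.

If the effect carries over, the heated half will germinate less. Should neither half respond, heat and assay the water-washed reserve, review sporulation conditions, and plate on rich agar before calling the spores dead.

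Make unheated spores your working default, and restore the heat shock only if that half germinates well and no less than its partner.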